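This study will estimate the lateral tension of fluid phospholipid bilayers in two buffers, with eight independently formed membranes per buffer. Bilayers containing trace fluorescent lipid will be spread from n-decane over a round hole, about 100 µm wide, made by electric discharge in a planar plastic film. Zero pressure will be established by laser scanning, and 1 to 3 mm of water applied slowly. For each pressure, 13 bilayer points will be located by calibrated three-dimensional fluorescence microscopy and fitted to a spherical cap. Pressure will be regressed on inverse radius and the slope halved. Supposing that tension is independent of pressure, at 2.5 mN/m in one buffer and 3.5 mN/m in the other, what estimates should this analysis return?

I picture the bilayer as a fluid sheet attached to a decane-rich rim. As pressure rises slowly, it bulges and draws lipid from that reservoir, so it need not stretch appreciably. It feels about 10 to 30 Pa, and Young–Laplace gives radii of roughly 510 to 170 µm at 2.5 mN/m and 710 to 240 µm at 3.5 mN/m. These are all well above the 50 µm hole radius, so it remains a stable, shallow cap, roughly 2 to 8 µm high.

Could it curve unequally in different directions and defeat my spherical fit? Its lipids flow, so it cannot sustain different tensions along different axes, and uniform pressure gives it constant mean curvature. On a round, planar boundary, that shape is a spherical cap. Substantial bias would need a markedly elongated or warped rim, which is not what is described. Small irregularities from the discharge are smoothed by the torus, fade towards the centre and raise one principal curvature while lowering the other. Gravity and bending stiffness are negligible at this scale.

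While it waits to be scanned, the bilayer may lose some decane or shift its boundary with the torus. Would that mislead me? I am locating the bilayer surface itself, so I need neither its thickness nor its edge position. The shallowest caps demand submicron localisation, but calibrated imaging can find the centre of a thin fluorescent sheet that precisely. Any small, constant error in zero pressure goes into the intercept and leaves the slope alone.

I therefore expect straight lines of pressure against inverse radius, with intercepts near zero and slopes near 5 and 7 mN/m. Halving them should return about 2.5 and 3.5 mN/m, recovering the 1 mN/m difference between buffers within ordinary measurement scatter.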